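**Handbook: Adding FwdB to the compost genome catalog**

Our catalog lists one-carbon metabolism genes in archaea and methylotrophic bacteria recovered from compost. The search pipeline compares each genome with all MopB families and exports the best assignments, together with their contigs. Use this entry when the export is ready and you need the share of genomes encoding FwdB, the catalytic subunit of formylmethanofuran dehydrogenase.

1. Treat each FwdB assignment as provisional. The scaffold protein FhcB retains the fold without the cofactor, and a lost ligand changes the score so little that including FhcB references does not prevent mislabeling.
2. Recover whole genes by searching the contigs, and keep any selenocysteine position. Automatic annotation may have cut the protein there.
3. Align every candidate with characterized FwdB and FhcB, locating the metal ligand from a solved FwdB structure. Reviewing only marginal hits would let high-scoring scaffolds through.
4. Require cysteine or selenocysteine at that site, ignoring cysteines that bind iron-sulfur clusters. Discard clear failures, and list partial or uncertain sequences as unresolved. The ligand is necessary for activity, though it does not prove it.
5. Compare the calls with a phylogeny and gene neighborhoods, because disagreement can expose alignment errors.
6. Divide genomes with a retained FwdB by all genomes surveyed, with and without unresolved candidates. Record the fraction discarded, since no established error rate exists for you to apply, and update the family rankings.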